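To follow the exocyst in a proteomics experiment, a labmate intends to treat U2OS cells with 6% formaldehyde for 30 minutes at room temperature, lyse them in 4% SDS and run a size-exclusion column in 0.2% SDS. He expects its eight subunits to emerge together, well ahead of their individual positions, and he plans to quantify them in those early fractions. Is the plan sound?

Yes, it is. Expecting an early peak from this preparation goes wrong for the 28S mitoribosomal subunit, whose proteins emerge as monomers, and for Complex I, whose proteins mostly do. That is why a complex must be known to survive before its full size is used to choose fractions. The exocyst already meets that requirement, because it stays together in these very cells under this fixation and extraction. He has no need for a native preparation or an extra pilot. He should run the column and quantify the shared early peak as planned.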